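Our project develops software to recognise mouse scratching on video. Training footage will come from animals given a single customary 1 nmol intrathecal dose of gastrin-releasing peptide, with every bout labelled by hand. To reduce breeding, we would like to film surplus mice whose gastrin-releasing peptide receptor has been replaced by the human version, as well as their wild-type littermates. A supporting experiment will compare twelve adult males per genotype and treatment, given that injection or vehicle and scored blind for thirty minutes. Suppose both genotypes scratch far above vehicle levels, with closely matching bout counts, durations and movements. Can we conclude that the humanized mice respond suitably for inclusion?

What your software needs from these mice is plenty of scratching that looks like ordinary scratching under the conditions you will film. The possible weaknesses in your comparison matter only if they threaten that.

The customary dose was established in mice with the native receptor and is meant to give a strong response. It may sit near the top of the dose-response curve, where a human receptor with different potency or expression could produce the same behaviour. That would undermine a claim of equivalent receptor function. However, your footage will use the same dose and route as your test, so a difference appearing only at lower doses would never enter the training set. Similarly, some scratching might arise through the related neuromedin B receptor, but a video classifier sees only the movement, whichever receptor starts it.

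A more relevant worry is that the replacement changes the form of the behaviour, giving shorter bouts or unusual limb movements. You will have compared durations and movements directly, with blind scoring, and the vehicle groups rule out the injection itself as the main cause. Twelve animals per group cannot exclude small differences, but closely matching results make a large one unlikely. Because every bout is labelled by hand, a modest difference in frequency would only change the number of examples each mouse supplies. Using littermates also makes systematic differences in coat or build unlikely.

So yes, given those results, you can conclude that the humanized males respond suitably at 1 nmol. The risk that they would distort your training footage is small, and you can go ahead and include them alongside their wild-type littermates.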